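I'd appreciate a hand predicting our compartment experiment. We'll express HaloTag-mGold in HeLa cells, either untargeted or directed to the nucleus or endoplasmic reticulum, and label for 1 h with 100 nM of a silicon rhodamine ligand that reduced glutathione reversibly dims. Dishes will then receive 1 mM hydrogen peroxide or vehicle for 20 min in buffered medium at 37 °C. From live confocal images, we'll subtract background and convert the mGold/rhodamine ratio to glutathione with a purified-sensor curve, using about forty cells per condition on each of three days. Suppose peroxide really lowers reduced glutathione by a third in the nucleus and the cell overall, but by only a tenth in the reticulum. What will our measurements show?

Let's follow the signal first. When reduced glutathione falls, the rhodamine brightens, so mGold/rhodamine falls and our curve returns a lower concentration. The response is reversible, and twenty minutes allows little new, unlabelled protein to accumulate, with vehicle dishes sharing that delay.

Our curve comes from well-folded, fully labelled protein in buffer, so we should ask whether the reticulum supplies the same material. Its oxidizing lumen can misfold some fluorescent protein, altering the proportion of working mGold to dye. But HaloTag and GFP-family proteins generally function there, its pH is near neutral, and glutathione disulfide lacks the free thiol that dims the dye. Suppose, as a rough illustration, that the ratio were 20% low and glutathione were near the sensor's dissociation constant. A true 10% fall would then read as about 13%. That would bias the absolute concentration, but we would need a much larger error to make a tenth look like a third.

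The curve also assumes that mGold stays steady during treatment. Peroxide can acidify cells, and yellow proteins dim in acid, which would exaggerate the fall. However, Venus-derived proteins such as mGold have a pKa around 6, so a drop of a couple of tenths from pH 7.2 costs only a few percent. That could inflate the estimates somewhat without changing their order. Direct oxidation of the sheltered chromophore should be minor over this exposure.

We should therefore see approximately the real pattern: calibrated glutathione down by about a third against vehicle with the nuclear and untargeted sensors, and by about a tenth in the reticulum. The untargeted sensor mainly reports cytosol plus nucleus. Raw ratios will fall by smaller percentages, because the ratio is not zero at zero glutathione, and the small reticulum change may be hard to distinguish from vehicle over three days.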